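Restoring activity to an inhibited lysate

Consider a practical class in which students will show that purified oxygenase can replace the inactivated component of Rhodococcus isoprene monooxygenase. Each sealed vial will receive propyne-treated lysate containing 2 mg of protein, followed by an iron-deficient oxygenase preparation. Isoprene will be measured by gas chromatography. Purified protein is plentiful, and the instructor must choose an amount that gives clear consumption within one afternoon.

The appropriate starting amount is 0.2 mg per vial, or 0.1 mg per mg of lysate protein. This brings the lysate back to approximately its rate before inhibition. Although a plentiful stock invites a larger addition, 0.5 mg per vial gives a lower total rate. Students given only that amount could wrongly conclude that the purified protein is a poor replacement.

A somewhat different dose might work better still, so the instructor should prepare duplicate vials with 0, 0.05, 0.2 and 0.5 mg beforehand. All receive the same lysate and enough buffer to equalize their volumes. Mock-treated lysate defines full activity, and the vials without added oxygenase define background. Specific activity is meaningful only over the range in which the rate above background is proportional to the addition.

The recipe should not be carried over to untreated lysate. For that version of the exercise, add oxygenase, ferredoxin and coupling protein at 5 µM each, and compare with a control given only the latter two. For the propyne-treated vials, issue 0.2 mg portions unless the preliminary series favors another amount.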